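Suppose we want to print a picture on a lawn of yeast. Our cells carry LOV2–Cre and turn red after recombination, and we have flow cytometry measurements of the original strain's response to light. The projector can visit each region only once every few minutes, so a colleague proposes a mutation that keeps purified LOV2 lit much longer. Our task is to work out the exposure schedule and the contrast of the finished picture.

Contrast depends on unlit cells staying pale, and we should expect this mutant to redden them. Recovery mutations often damage the switch, and excisions accumulate throughout growth. So build several candidates, grow them beside the parent with and without light, and reject the leaky or unresponsive ones. Then vary the dark gaps to measure how long the survivors stay active, since their lifetimes may change far less than purified LOV2 suggests. Calculate the schedule from those measurements. The evidence is narrow and labs disagree, so check your own dark plates.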